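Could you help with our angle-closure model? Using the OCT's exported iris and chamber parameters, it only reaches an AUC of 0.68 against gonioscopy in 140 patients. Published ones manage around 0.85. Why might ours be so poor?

My best bet is misplaced scleral spurs, since automatic placement struggles in narrow angles and most exported parameters depend on it. Test AOD750 alone, which should reach roughly 0.8 or better. If it does, suspect overfitting and use logistic regression with two or three predictors, cross-validated by patient.

If it doesn't, check that right and left eyes merged correctly, then have a masked grader re-mark 30 scans, including the worst misclassifications. Have them check the iris root and angle recess too, as automatic outlines can misplace both even on clear scans. If values shift substantially, regrade them all.

Next, look for mismatched examinations. Light opens the angle and horizontal scans miss superior closure, so scan in darkness and compare matching quadrants. Have a second examiner repeat some gonioscopy, too.

If everything holds up, you may simply have more borderline patients than published studies. With few closure cases, your confidence interval could also span 0.1 either way.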